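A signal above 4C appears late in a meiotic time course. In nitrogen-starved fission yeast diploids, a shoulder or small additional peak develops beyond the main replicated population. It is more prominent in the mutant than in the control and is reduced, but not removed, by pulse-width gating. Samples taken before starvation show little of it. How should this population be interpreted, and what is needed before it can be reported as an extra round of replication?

Treat it as a probable artifact for now. The likeliest cause is cells sticking together, since starvation promotes adhesion and pulse-width gating removes some of the signal but cannot catch every doublet. Next is mating, because diploids from standard h+ and h- parents include cells that express only one mating type and can fuse. Then come asci or enlarged cells with altered staining or higher background, followed by true over-replication. A mutant could differ in any of these.

The quickest test is to sort the population and examine it with DAPI and calcofluor, or use imaging cytometry. Without a sorter, inspect the stained samples and rerun them more dilute, after stronger sonication and overnight RNase treatment. Aggregates should decline with sonication, while zygotes persist and background tends to track cell size. If you see zygotes, remake the diploids from nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, selecting for a different antibiotic marker linked to each allele so that cells keep both. If the signal follows spore formation, measure isolated nuclei or block the divisions with mei4 deletion, remembering that this could also prevent real re-replication.

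To report extra replication, show that single, unmated cells contain more than 4C of nuclear DNA, reproducibly across three independent cultures. Then demonstrate new synthesis with an EdU or BrdU pulse after premeiotic S phase, using strains expressing thymidine kinase and a nucleoside transporter. Adding hydroxyurea after the first S phase should prevent the increase. A complete extra round should approach 8C, so a shoulder would support partial re-replication at most. Until then, describe it as "events with greater than 4C fluorescence."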